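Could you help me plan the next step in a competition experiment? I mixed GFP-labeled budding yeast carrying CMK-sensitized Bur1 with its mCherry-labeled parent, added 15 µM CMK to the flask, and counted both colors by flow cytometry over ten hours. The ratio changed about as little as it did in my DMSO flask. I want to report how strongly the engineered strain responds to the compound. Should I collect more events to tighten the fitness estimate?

Your ratios sum up several generations of growth after a single addition of drug. Bur1 inhibition in liquid can start wearing off within one generation, roughly 60–90 minutes, so even a responsive strain may nearly keep pace. Counting more events cannot fix that.

Establish sensitivity on solid medium first, where sparse cells can remain inhibited for days, probably because the agar acts as a reservoir. Grow the strains separately, equalize their densities, and spot threefold dilutions down to single colonies on YPD with 10 µM CMK and YPD with 0.1% DMSO. After two to three days at 30°C, compare each strain with itself across the plates. Only the engineered strain should suffer on CMK.

Then treat a log-phase culture with 20 µM and immunoblot the phosphorylated Rpb1 linker at 0, 15, 60 and 90 minutes, judging inhibition at 15. If you still need the competition, try dosing every 20–30 minutes and confirm suppression by blotting identically treated separate cultures. Experience differs between labs, so let your own time course decide the schedule.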